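Dear colleague,

An RNA biochemist would naturally assume that the detergent Empigen strips away any protein not bound directly or crosslinked to RNA. But the exon junction complex locks around its RNA, and even an indirectly bound subunit stays attached while looser partners leave.

Protein analysts similarly expect collagenase digestion to ruin collagen IV detection. Its mass spectrometry signal stays strong, probably thanks to resistant end domains. Each expectation overlooks a sturdy part that is sufficient for the measurement.

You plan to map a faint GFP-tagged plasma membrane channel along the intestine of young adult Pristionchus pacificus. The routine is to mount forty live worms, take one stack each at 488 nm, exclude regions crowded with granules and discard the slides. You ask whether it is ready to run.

I paused at giving up data to preserve animals you won't need again. Gentle preparations keep unwanted signals too, and a tightly held label may tolerate something harsher. Your embedded channel resembles the locked complex or collagen's ends, and the granule fluorescence resembles those loose partners, though only in pattern. As written, your map could omit much of the channel's range.

I would run one pilot first. In adult C. elegans, brief fixation in 95°C water nearly abolishes gut autofluorescence at 488 and 561 nm while generally sparing membrane-anchored reporters. Nobody knows why, and your species may differ. Peripheral membrane reporters suffer, and the lumen rounds.

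Add about 1 ml of preheated water to rinsed worms, without levamisole, for a few seconds to a minute, then cool promptly. Image tagged and untagged animals beside live siblings at identical settings. Switch only if granules fade and the channel keeps its brightness and pattern.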